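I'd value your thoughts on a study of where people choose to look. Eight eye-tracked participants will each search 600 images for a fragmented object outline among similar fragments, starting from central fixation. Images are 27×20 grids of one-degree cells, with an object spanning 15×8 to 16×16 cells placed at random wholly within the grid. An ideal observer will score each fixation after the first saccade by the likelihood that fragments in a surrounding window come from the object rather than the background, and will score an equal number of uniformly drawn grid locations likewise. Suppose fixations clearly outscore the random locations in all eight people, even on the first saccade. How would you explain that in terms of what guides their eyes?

Let's sketch the grid and slide the object around. Anything 15 cells wide within 27 columns must span the middle three, and its height covers 8 to 16 of the 20 rows. Object fragments therefore fall near the centre far more often than near the borders. Our score responds to object-like fragments in the window, whatever brought the eye there.

Now we imagine someone who ignores the image and makes short saccades from central fixation. Their windows often catch the outline, while uniform samples include many edges and corners containing only background. The outline's hollow interior could reduce that advantage with a small window, but a saccade of a few degrees readily reaches the contour. The advantage is probably substantial, and we would see it in all eight people from the first saccade.

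So the result could come from central starting position, central viewing bias and object placement alone, and it doesn't establish that fragment structure guides the eyes. We should score each person's fixation coordinates on other trials' images, matched by saccade number. That preserves their spatial habits while breaking the link to what they saw. Only an advantage over that shuffled baseline supports guidance by image content.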